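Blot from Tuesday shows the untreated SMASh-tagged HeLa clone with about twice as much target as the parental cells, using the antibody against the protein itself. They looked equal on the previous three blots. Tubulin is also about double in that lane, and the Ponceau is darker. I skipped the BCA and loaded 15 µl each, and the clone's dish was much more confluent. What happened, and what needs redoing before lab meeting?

You almost certainly loaded about twice as much protein in that lane. The more confluent dish gave a more concentrated lysate, so target, tubulin and Ponceau all rose together. After normalisation, this blot should agree with your previous three, and the experiment doesn't need repeating.

1. Quantify the target from an unsaturated exposure and divide by the Ponceau signal for the whole lane. Expect a clone to parental ratio near one.

2. For lab meeting, show one of the evenly loaded blots, with the normalised values from all four.

3. If you need Tuesday's particular samples on a slide, run a BCA on the leftover lysates and reload equal amounts, around 20 µg per lane. If they're already in reducing sample buffer, which interferes with a standard BCA, just load half the volume of the clone.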